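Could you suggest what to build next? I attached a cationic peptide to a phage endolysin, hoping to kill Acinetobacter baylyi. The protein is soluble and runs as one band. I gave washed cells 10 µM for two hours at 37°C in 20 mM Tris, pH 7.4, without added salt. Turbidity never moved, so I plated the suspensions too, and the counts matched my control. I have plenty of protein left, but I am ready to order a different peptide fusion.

Hold that order. Even salt-free Tris can conceal killing that appears in another buffer or at higher pH, and both your readouts shared that buffer. Split cells, at about a million CFU/mL, among 20 mM Tris and HEPES, both at pH 7.4 and 8.0, adjusted at 37°C. Pair each with a storage buffer control. Neutralize and plate at 0, 1, 3, 6 and 12 hours. Wherever controls survive and log10(control CFU/treated CFU) reaches one, confirm with three independent cultures. Evidence favoring any particular buffer is thin, so run all four before redesigning.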